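When does seeing nothing mean that nothing is there?

Some small antibodies bind the purified immune protein C1r tightly, but barely register it in serum, where it is plentiful. There it travels in a larger assembly that probably covers their footholds. Take away the calcium holding that assembly together, and the protein becomes detectable.

Clumps of the protein huntingtin play a similar trick under the microscope. One antibody draws them as empty rings, while another colours them in. The first antibody's site is probably less available in the interior, for reasons unknown. Both methods count only what their reagents can touch.

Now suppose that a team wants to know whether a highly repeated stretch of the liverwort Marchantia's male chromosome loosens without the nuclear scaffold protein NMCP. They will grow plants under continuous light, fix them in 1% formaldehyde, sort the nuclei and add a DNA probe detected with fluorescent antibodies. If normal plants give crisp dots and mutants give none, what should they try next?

Once again a single reagent is seeking one target in two kinds of surroundings. Normal nuclei resemble the purified protein or the clump's rim, while fixed mutant nuclei resemble the serum or the core. Crosslinks may keep the DNA closed to the probe, though this is untested, and the team could wrongly declare the sequence lost.

Neither calcium removal nor a new antibody addresses crosslinking. What is known in this liverwort is that fixation suitable for normal plants can extinguish the mutant's signal, and that less formaldehyde recovers it. They should fix fresh batches of both at 0.1%, using 62.5 µL of 16% stock in 10 mL. Before comparing dot sizes, they should confirm intact nuclei, similarly high detection, and the usual compact, peripheral dot in normal plants.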